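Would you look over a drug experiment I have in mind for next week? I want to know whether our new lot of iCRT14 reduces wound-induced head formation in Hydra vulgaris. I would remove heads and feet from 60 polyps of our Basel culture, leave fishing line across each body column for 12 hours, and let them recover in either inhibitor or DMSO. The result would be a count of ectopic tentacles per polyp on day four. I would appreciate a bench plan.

Your design can go ahead as it stands. This assay leaves people with nothing to count when they run it in AEP, which induces Wnt genes after impalement but forms no ectopic oral structures. You are using Basel, which does form them, so a comparison of treatments needs no change of strain and no preliminary strain test.

1. Prepare 5 µM iCRT14 in Hydra medium with a final DMSO concentration of 0.05%. Diluting a 10 mM stock in DMSO by 1 in 2,000 gives both. Prepare 0.05% DMSO alone for the controls, so that the solvent is matched.

2. Select healthy polyps of similar size from the same feeding schedule. Set aside a few spares to cover exclusions.

3. Cut off the head and the foot of each animal. Basel does not make ectopic structures when it is impaled intact.

4. Straight away, pass 0.3 mm fishing line transversely through the middle of the body column. Work in small batches and note the time for each.

5. Leave the line in for 12 hours. Immediate withdrawal gives fewer ectopic tentacles, which would leave you less room to see a reduction.

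6. Slide the animals off the line, excluding any that have healed around it. Do this before assigning treatments, so that the exclusions cannot favor either group.

7. Divide the remaining animals at random between inhibitor and vehicle. Let them recover in separate wells at the same temperature, and have a colleague code the labels.

8. On day four, count each animal's ectopic tentacles, omitting those at the regenerating oral end. Keep the zeros in your data.

9. Decode the groups and calculate the difference in mean count, with a confidence interval.

The Basel response depends at least partly on β-catenin/TCF activity, so expect active iCRT14 to lower the count, without necessarily abolishing it. Run the experiment next week with your own culture, and take a clear reduction relative to DMSO as showing that the new lot works.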